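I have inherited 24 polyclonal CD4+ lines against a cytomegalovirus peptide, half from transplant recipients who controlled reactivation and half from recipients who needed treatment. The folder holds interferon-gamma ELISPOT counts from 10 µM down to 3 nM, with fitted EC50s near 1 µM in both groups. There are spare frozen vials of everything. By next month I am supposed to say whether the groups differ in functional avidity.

Before I write "no difference", what could those fits miss? Each line is a mixture, and its midpoint follows the majority. If a tenth of the response had a 1 nM midpoint and the rest 1 µM, the EC50 would only slip to 0.8 µM, while the dose giving 5% of maximum would fall about fiftyfold. Stopping at 3 nM and fitting one sigmoid could hide that tail.

So I will titrate down to 10 pM, using tenfold steps below 10 nM. I need equally expanded lines with similar specific-cell frequencies, about 30,000 cells per well in duplicate, and several peptide-free wells.

I am fixing my readout now as the lowest dose with raw counts at least twice background, five excess spots, and all higher doses positive. I will compare groups by Mann–Whitney, tying lines still positive at the bottom.

Bigger responses also stay detectable longer, so backgrounds must be comparable and any tail must survive dividing each curve by its maximum. Evidence for this readout is thin, so I will repeat several titrations before trusting it.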